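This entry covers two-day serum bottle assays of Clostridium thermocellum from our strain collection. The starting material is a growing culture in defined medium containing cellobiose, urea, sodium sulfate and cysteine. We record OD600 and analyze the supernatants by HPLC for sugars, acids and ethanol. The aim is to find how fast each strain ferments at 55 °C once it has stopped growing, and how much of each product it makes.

Simply dropping urea understates activity, because fermentation stalls after roughly a day with about half the sugar remaining.

1. Retain urea, since glycolytic enzymes may need ammonium.
2. Omit sodium sulfate and reduce cysteine tenfold to 0.01 g/L, so that sulfur limits growth.
3. Start timing at the OD plateau, because residual sulfur permits about one doubling.
4. Base yields and rates on moles of cellobiose consumed minus half the moles of glucose released, which went unfermented.
5. Report rates by interval, because they fall quickly at 55 °C.
6. Confirm activity on day two, since this recipe has had little testing.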